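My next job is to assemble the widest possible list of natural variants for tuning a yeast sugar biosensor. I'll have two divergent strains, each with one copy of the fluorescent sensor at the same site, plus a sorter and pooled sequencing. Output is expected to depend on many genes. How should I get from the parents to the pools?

Sensor copy number would be the usual concern, but every haploid will inherit one copy in the same place. Less obviously, I'll be selecting variants in linked groups, and a group can look inert while a member has a large effect. Trypanosome researchers can miss a rise in one RNA fraction, probably because unchanged RNA drowns it. My case could be worse, since adjacent variants may actively oppose each other and both drop off the list.

So I'll recombine before selecting, which can add loci as well as precision, probably because such opposition is widespread. After sporulating the hybrid, I'll do two rounds of random bulk mating and sporulation, large and unselected. From over a million haploids of one mating type, I'll sort both 5% tails. Other labs' outcomes vary, so I'll compare replicated peaks with a one-meiosis sample at matched false discovery rates. Repeat sorts mainly enlarge signals already freed, and will be the first thing I drop.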